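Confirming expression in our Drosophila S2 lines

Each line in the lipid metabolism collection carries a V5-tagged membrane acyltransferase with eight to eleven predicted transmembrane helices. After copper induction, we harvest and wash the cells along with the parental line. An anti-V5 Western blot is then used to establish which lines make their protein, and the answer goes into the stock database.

1. Digest each pellet with DNase I first, because the lysate will otherwise be too stringy to load unheated.
2. Mix 1:1 with room-temperature 2× Laemmli buffer. The final 2% SDS and 5% β-mercaptoethanol solubilize and reduce the proteins.
3. **Set aside a room-temperature portion before warming anything.** Incubate the remainder at 37°C, allowing both about 45 minutes. Merely avoiding boiling may not suffice, since 37°C can abolish one hydrophobic protein's signal while its relatives and the loading control look normal. When lanes are scarce, run only the unwarmed portion.
4. Load matched amounts in neighboring wells, with parental cells prepared both ways to identify background. Add a long exposure to catch faint signals.
5. Record the better temperature for each enzyme. Evidence for the benefit is sparse, and room temperature will not necessarily win.
6. Mark any line tested only after warming and found blank as "unconfirmed." Retest a new pellet unwarmed, since the suspected aggregates may not redissolve.
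7. Only if that fails, investigate by immunofluorescence, alternative extraction or transfer, and construct and RNA checks.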